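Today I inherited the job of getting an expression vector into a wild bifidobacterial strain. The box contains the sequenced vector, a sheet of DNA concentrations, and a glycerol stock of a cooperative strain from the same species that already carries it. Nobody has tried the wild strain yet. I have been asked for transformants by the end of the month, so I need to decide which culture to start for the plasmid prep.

My instinct is that a cousin's methylation must be better than nothing, but that doesn't follow. Even strains sharing a species name can restrict different sequences, and the wrong methyl marks can make transformation poorer than bare DNA would. How big that risk is remains unclear. This donor wasn't derived from my recipient, and I have no evidence that their patterns match. So I'll put the vector into dam⁻ dcm⁻ E. coli and purify it there. I'll reconsider the cousin only if methylomes show compatibility or its plasmid outperforms the unmethylated prep in my wild strain.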